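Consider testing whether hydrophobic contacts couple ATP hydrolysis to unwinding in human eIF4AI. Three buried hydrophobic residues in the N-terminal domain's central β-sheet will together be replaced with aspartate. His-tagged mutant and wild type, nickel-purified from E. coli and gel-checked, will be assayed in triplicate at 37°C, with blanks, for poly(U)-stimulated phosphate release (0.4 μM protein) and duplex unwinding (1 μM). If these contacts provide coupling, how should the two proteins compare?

A coupling defect would leave RNA-stimulated ATP hydrolysis largely intact while reducing unwinding. That pattern requires a mutant that still folds, binds ATP and RNA, and closes its two domains to form the active site.

Three aspartates in the buried central sheet are unlikely to allow this. Each removes hydrophobic packing, buries a charge and introduces a poor β-strand residue. A rough cost is 3–5 kcal/mol per substitution, against perhaps 5–10 kcal/mol of stability for the whole domain. The N-terminal domain, which carries the Walker A and DEAD motifs and part of the RNA-binding surface, will probably be misfolded at 37°C. Nickel binding and a band of the right size would not reveal this.

The phosphate assay also responds to any ATPase present. eIF4A alone is slow, and misfolded proteins tend to bring DnaK and GroEL through a single nickel step. Those would mainly add RNA-independent hydrolysis, while traces of bacterial RNA-dependent ATPases could add a poly(U)-stimulated signal. Buffer blanks remove neither. A dead mutant could therefore release phosphate without unwinding, imitating uncoupling.

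The likeliest result is that wild type shows both activities while the mutant loses both, apart from contaminant hydrolysis. The same would be seen if these contacts had no coupling role, so this comparison cannot test the hypothesis. Single, milder substitutions, such as alanine or a smaller hydrophobic residue, should be used instead, with size-exclusion purification, a melting curve confirming folding at 37°C, and an RNA-binding check. An identically purified catalytic glutamate mutant would help estimate background ATPase. A folded variant that retains RNA-stimulated hydrolysis but unwinds less per ATP would then support coupling.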